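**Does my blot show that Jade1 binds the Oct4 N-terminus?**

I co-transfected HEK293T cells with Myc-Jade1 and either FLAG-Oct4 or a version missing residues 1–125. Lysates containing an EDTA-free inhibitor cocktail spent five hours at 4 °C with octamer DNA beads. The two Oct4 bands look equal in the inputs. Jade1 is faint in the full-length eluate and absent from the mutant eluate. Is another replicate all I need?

**Best answer**

Change the buffer before repeating it. N-terminally deleted Oct4 can be selectively degraded during cold bead incubation, after you have taken your input. Standard cocktails barely inhibit the proteasome, so your empty lane may reflect missing bait.

Add fresh MG-132 to 20 µg/mL on top of the cocktail in all lysates, controls and binding buffers. The evidence for this fix is limited, so check it against DMSO alone. Blot the complete bead suspension before and after binding, and look for an end/start ratio near one for both Oct4 forms and Jade1. If it falls short, incubate for less time or adjust the inhibitors.

I would also switch to the MORE element, which binds Oct4 dimers and recruits Jade1 better than the simple octamer does.

Finally, probe your inputs for Myc. Full-length Oct4 can lower co-expressed Jade1, which would flatter the mutant once it is protected. Compare bound/input Jade1 at similar Oct4 recovery, after subtracting the ratio for Jade1 alone. With very uneven inputs, add equal amounts of separately expressed Jade1.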